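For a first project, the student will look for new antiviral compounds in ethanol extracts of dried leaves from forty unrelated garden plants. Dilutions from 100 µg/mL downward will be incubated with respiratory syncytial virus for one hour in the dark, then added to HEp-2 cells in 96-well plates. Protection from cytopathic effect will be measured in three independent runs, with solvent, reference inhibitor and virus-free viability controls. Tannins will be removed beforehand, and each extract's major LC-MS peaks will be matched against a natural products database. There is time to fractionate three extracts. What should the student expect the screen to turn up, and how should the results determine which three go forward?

The natural choice is the three most potent, selective extracts with no database match. This assumes that protection is real, that unrelated plants owe it to different compounds, and that the major peaks include the active one.

Replication and the solvent and viability controls largely settle the first point, while tannin removal eliminates a familiar source of nonspecific inactivation. The second is weaker. All green leaves contain chlorophyll, and drying and ethanol extraction yield breakdown products such as pheophorbides. These enter membranes and generate singlet oxygen in light. RSV is enveloped and meets each extract before the cells do, so it could be inactivated at concentrations that spare them.

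The dark hour limits this chemistry, but does not cover plating or microscope checks, when pigment already lodged in the envelope may be illuminated. Nor does darkness prevent membrane damage by common leaf fatty acids. Database matching offers incomplete protection, because a potent photosensitizer can be a minor peak beside abundant, unidentified but inactive compounds. The three best extracts could thus look chemically distinct and all lead to the same known pigment, though findings vary between laboratories on whether traces of it can account for an extract's protection under these conditions.

The student should therefore expect any hits, possibly many, to be dominated by ordinary envelope-damaging substances, with new compounds uncommon. A high hit rate across unrelated plants would strengthen that suspicion, although the actual rate cannot be predicted.

Ranking on potency and selectivity alone carries a substantial risk of spending all three fractionations on rediscovery. Before choosing, the student should pass each hit through a small solid-phase cartridge to remove the green pigments and fatty acids, then retest it beside the original extract under subdued light throughout. This may sacrifice some interesting lipophilic compounds, an acceptable cost with only three places. The most selective extracts that retain activity and lack a known antiviral explanation should go forward, even if fewer than three qualify.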